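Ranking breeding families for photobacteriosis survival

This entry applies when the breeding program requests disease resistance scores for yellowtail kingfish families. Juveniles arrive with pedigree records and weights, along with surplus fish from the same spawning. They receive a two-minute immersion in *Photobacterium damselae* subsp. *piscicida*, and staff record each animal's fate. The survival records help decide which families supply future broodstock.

1. Obtain approval for deliberate wounding. Without a wound, mortality stays low and inconsistent even at 10⁷ CFU/mL, so rankings could reflect chance scrapes.
2. Tag fish two to three weeks early, so that tag holes close before exposure.
3. Calibrate on surplus fish at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, with and without the cut described below. Select for 60–80% mortality in cut fish. This check matters because the evidence is narrow and does not cover family ranking.
4. Anesthetize every animal, make one 1–2 mm tail cut without knowing its family, and immerse it promptly. This is the decisive step, because a consistent opening makes mortality respond to dose.
5. Represent all families equally in every tank at about 22°C. Uninjured fish are rarely infected by their neighbors, and mixing stops a bad tank from resembling a bad family.
6. Keep cut, sterile-bath fish in communal and isolated water. Extra communal losses suggest transmission through fresh wounds.
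7. Euthanize moribund animals and confirm infection by kidney culture and PCR.
8. Label scores as survival after wounding, since inherited differences in skin defenses may go undetected.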